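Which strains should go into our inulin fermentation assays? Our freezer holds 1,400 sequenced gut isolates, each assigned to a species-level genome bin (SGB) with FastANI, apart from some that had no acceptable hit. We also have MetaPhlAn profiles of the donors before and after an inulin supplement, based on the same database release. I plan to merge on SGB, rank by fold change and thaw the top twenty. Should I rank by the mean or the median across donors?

The median is less sensitive to one extreme donor, but check the merge first. MetaPhlAn identifies organisms by marker genes and can report all the isolates in a FastANI bin under another SGB, despite the shared release. A real responder could vanish from your shortlist, while another strain gets thawed for a fold change that belongs to its neighbour.

Draw random genomes from every bin, including excellent matches and bins outside your current top twenty. Three to five each is a reasonable, though untested, start. Add all the unassigned genomes. Simulate reads from each separately, at tenfold coverage and your donors' read length, and run MetaPhlAn with the original version, database and settings.

Where the labels agree, leave them. When a bin's tested members all return the same alternative, move the entire bin to that label. When they split, profile all members and assign them individually. Unassigned genomes become candidates under whichever SGB MetaPhlAn gives them.

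Now merge, preserving group suffixes, and rank. Strains undetectable from their own reads have an unknown response, so list them separately.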